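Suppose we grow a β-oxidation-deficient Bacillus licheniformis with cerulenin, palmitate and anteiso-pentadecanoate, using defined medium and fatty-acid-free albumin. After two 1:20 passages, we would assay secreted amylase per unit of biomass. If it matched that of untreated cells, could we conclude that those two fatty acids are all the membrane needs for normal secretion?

Stray lipids from the carrier would be the usual objection, but your albumin is free of them.

What troubles me is that "all it needs" rests on a washout that nobody will have observed. Transfers thin out what was there initially, but say nothing about what is made along the way. In B. subtilis growing in heavy water, two passages ought to suffice numerically, yet clearance and adaptation require five to eight, conceivably through leaky synthesis. Your species and medium may behave differently, but if they lag too, native chains could be supporting the secretion. You could conclude only that secretion tolerates the treatment, with native fatty acids remaining in unknown amounts.

For the stronger claim, take a pellet for GC/MS at every passage and track the iso-branched chains and anteiso-17:0. Check the inhibitor each time with a parallel culture given no fatty acids, which should not grow. Leave room for eight passages or more, and assay amylase once those native species can no longer be detected.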